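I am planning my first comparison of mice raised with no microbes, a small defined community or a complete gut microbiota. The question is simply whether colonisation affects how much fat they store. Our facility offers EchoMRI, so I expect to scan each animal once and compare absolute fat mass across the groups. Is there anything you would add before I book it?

Make weighed fat depots your primary outcome. Mice with few or no microbes have enlarged caeca, which EchoMRI can erratically register as fat, so even absolute values mislead. Adjusting body weight leaves that error untouched, while removing the caecum and rescanning can inflate conventional mice's readings.

Have someone take out each caecum first. A second person, blind to group, then dissects interscapular brown, inguinal and visceral fat along fixed boundaries. Compare these in grams.

The evidence is narrow, so check whether germ-free mice scan higher at equal depot weight.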